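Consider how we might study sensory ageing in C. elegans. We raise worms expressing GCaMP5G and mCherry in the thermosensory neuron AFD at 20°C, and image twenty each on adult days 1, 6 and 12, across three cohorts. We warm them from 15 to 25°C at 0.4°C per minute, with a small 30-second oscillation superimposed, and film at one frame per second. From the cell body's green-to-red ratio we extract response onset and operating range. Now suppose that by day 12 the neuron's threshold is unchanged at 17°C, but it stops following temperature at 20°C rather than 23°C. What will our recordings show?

Our recordings will show a response that begins at the same temperature in young and old worms but ends earlier in the old ones. In both, the green-to-red ratio will start to rise and oscillate with the stimulus at about 17°C. On day 1 it will keep following the oscillation until about 23°C, whereas on day 12 it will stop at about 20°C. The operating range therefore halves, from 6°C to 3°C, entirely through loss of its upper end. We cannot infer the day 6 values from these suppositions.

The timing follows from the ramp. Starting at 15°C and warming at 0.4°C per minute, we reach 17°C after 5 minutes, 20°C after 12.5 minutes and 23°C after 20 minutes. Young neurons will thus follow about 30 cycles and old neurons about 15, and with 30 frames per cycle we will resolve each one well. Dividing by mCherry reduces fluctuations caused by movement or changes in focus.

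Because we record from the cell body while temperature is sensed at the tip of the dendrite, we might wonder whether a delay between them, perhaps longer with age, could distort these limits. Electrical signals spread through so small a neuron quickly, and calcium and indicator kinetics add delays of roughly seconds. Even a generous 10-second lag would shift our temperature estimate by only about 0.07°C, while the difference between ages is 3°C, or 7.5 minutes of recording. A lag would also move both onset and end later, so it could not produce an unchanged onset with an earlier end.

We can therefore read the shorter run of oscillations as a real narrowing of AFD's operating range with age, with its threshold preserved.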